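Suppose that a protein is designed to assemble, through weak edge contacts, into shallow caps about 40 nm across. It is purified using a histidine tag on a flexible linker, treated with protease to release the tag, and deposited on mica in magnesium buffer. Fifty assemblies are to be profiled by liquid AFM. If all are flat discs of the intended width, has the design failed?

Consider what the measurement requires: a deformable object must be stuck to a plane. Its final shape reflects a contest between its own stiffness and its attraction to that plane, and a weakly joined object may lose.

Caps pulled against mica would look like discs, and a successful design might be discarded. Natural microcompartment shell proteins can form dishes when tagged yet lie flat when untagged and deposited with magnesium at higher load, probably for this reason. Whether the designed protein behaves similarly must be tested.

The test is to retain the tag as a short cationic tether. Deposit about 50–100 ng of uncleaved protein at pH 6.5, omitting divalent cations, and profile well-separated assemblies. Tethering should add a little to their height. If caps appear, repeat with a different linker, which should preserve any curvature that belongs to the design.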